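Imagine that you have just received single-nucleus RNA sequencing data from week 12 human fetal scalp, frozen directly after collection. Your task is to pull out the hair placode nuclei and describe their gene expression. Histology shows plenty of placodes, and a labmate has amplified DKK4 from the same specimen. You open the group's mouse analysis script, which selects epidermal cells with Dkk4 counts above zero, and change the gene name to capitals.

That filter will discard virtually every nucleus you want. Native human placodes make hardly any detectable DKK4, although other WNT targets are switched on. We do not know why. And your labmate's band? Endpoint PCR can make one from mere traces.

So cluster the nuclei first, and find the placodes through EDAR, FGF20 and SHH. Only then look at the raw DKK4 counts, expecting almost none.

You might object that nuclei yield less RNA than whole mouse cells. You would be right, and the evidence here is modest, so go back to tissue. Stain uncultured sections for EDAR and DKK4 together. Then give the human probe something to find by treating living skin with 250 ng/mL WNT3A plus 500 ng/mL RSPO2 for about 20 hours. Include a vehicle piece, since culture alone turns the gene on slightly.

When treated skin lights up and native placodes show only EDAR, you may say that DKK4 is below detection, though you have not shown that it has no function. When treated skin is dark too, you have an assay to fix.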